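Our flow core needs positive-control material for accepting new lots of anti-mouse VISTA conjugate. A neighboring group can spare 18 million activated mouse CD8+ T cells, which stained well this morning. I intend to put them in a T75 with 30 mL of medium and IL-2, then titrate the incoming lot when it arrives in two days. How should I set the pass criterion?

Change how you hold the cells, or you may reject a perfectly good reagent. Thirty milliliters gives 0.6 million cells/mL. That suits growth, but these cells lose surface VISTA within a day when seeded under roughly 3 million/mL. Kept dense, they should remain positive throughout your two-day wait despite being activated.

Divide the viable count by 3 million to get the largest allowable volume, which is 6 mL here. Dispense it into a 96-well plate at about 200 µL per well, since a T75 would spread the cells thinly. Watch viability, and feed by swapping some spent medium for an equal amount of fresh.

Only one lab's work underlies that density, so verify it by staining with your current lot today and tomorrow. Harvest just before titrating, and run both lots side by side with isotype controls. Accept the new lot if its separation from background matches the old one within your usual tolerance. If the old lot also gives no signal, replace the cells before judging the shipment.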